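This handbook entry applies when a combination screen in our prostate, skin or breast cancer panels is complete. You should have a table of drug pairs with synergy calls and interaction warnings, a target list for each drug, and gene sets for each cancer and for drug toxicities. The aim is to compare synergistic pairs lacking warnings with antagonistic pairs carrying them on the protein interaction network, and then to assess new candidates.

Never report a short network distance to toxicity genes as evidence of risk. Raw shortest-path separation usually puts the synergistic, unflagged group nearer to disease and toxicity genes together. The following procedure distinguishes the two signals better.

1. Filter STRING to scores above 400, which removes weakly supported edges. Pool both drugs' targets as seeds, since the pair acts together.
2. Repeat p ← 0.5Wp + 0.5p₀ until stable, with W the normalized adjacency matrix and p₀ uniform across seeds. Restarting keeps the walk focused around the targets.
3. Exclude the seeds, which score highly by construction. Sort the rest, draw a line between the curve's endpoints, and retain genes above the point farthest from it. This removes the background tail.
4. Record normalized scores from positive-tailed preranked enrichment against separate disease and toxicity sets of 5–500 genes. This is the essential change, because it measures which genes are reached preferentially.
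5. Use rank-sum tests within each cancer, examining both directions. Disease enrichment should be higher in synergistic pairs, and general toxicity and liver injury enrichment in adverse pairs. Cardiotoxicity and neurotoxicity can remain inverted, so inspect them for shared disease genes.
6. Choose sets that differ as expected, and cutoffs that maximize balanced accuracy, using training folds only to prevent leakage. Typical cutoffs are around 1.2.
7. Give each disease set +1 above its cutoff and −1 below, reversing the signs for toxicity. Average within categories and then across both, so that neither dominates through having more sets. A positive score means predicted effective.
8. Check specificity for every cancer on held-out pairs. Reasonable overall accuracy can hide a model that misses half, or even all, of the adverse pairs.

These labels confound synergy with safety. Support rests mostly on generic warnings, kinase inhibitors and taxanes, so recheck the directions for other drug classes or specific toxicities.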